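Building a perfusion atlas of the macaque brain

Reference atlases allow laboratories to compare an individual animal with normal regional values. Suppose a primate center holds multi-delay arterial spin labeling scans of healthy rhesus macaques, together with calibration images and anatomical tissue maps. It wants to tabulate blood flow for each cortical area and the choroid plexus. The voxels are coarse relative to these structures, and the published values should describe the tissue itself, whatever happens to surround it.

Magnetically labeled water reaches the cerebrospinal fluid (CSF) over the cortex as well as in the ventricles. At routine timings, fluid signal can approach a tenth of gray matter's. Conventional partial volume regression sets it to zero and so transfers it to adjacent tissue, adding roughly 10% in cortex and 30% in plexus.

The default model should therefore contain gray matter, white matter and CSF:

ΔM_i = pGM_i·mGM + pWM_i·mWM + pCSF_i·mCSF

Here p gives voxel i's fractions on the perfusion grid, and m gives the compartment signals. First subtract the arterial component estimated by a voxelwise Buxton-plus-artery fit. Next, obtain m by least squares in a sliding 5×5 kernel, delay by delay. Finally, derive flow from the kinetics of mGM, having verified that the plexus is classed as gray matter.

The atlas should not present mCSF as an exchange map, since it also captures residual arterial signal. Exchange calls for echo times of about 1.3–1.8 s.

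These percentages are provisional human figures. To gauge the effect in macaques, refit without CSF and map the difference.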